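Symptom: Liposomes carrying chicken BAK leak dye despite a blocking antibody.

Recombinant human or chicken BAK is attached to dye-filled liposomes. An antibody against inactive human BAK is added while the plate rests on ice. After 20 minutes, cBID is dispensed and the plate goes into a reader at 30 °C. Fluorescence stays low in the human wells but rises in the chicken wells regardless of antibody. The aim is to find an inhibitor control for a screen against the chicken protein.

Before replacing the antibody, give it time with the liposomes at reader temperature without cBID. Chicken BAK may bind too slowly in the cold to be occupied when activation starts. Once BAK changes shape, the epitope may be lost, and later binding cannot recover escaped dye. The human wells say nothing about the chicken binding rate.

1. Prepare two plates containing both proteins. Hold one on ice and one at 30 °C for 30 minutes with antibody. Try 0.1 mg/mL, a starting dose borrowed from membrane fractions, and keep antibody in excess over BAK.
2. Include warmed wells that never receive cBID, with and without antibody. Substantial leakage there means the preparation may not tolerate warming.
3. Test aliquots by native gel shift, then dispense cBID and read. Better binding should accompany lower fluorescence.
4. For incomplete protection, increase the time until binding plateaus, and then increase the concentration.

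Rescue is not established for this system, so let the two plates decide. If it works, write the warm step into the screening protocol.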